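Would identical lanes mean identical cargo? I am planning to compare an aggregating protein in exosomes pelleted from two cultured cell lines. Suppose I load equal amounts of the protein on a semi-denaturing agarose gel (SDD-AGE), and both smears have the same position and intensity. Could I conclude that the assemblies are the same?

No, you would have matched only the SDS-resistant material. Sup35 NM exosomes from N2a cells can match this way yet differ markedly in small oligomers after cross-linking.

To check your protein, start with 0.005% glutaraldehyde for 15 minutes at 37°C, before any detergent. Quench with Tris, run SDS-PAGE and blot. Include exosomes from cells expressing only the soluble protein, since these can smear even when their lysate doesn't.

Uneven cross-linking or packing might contribute, so report different assemblies only if the contrast survives equalizing total protein, lowering and raising the dose, and sonicating beforehand.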